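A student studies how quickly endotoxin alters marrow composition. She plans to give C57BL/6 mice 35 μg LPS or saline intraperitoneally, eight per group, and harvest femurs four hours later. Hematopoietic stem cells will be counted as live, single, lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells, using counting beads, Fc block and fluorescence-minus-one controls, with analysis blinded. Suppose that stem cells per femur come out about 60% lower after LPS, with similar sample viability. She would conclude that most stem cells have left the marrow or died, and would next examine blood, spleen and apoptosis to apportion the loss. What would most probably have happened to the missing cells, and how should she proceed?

Could 60% of stem cells really leave or die in four hours? I doubt it. LPS does mobilize them, but I expect substantial egress to take longer. Similar viability argues mildly against mass death, though it says little about such a rare population. Division and differentiation are too slow.

Could the counting be at fault? Beads, blinding and eight mice per group make that unlikely. She has also avoided Sca-1, which rises with inflammation. But her controls only show where a gate belongs. They cannot show that a stem cell stays inside it.

So what are these cells doing during those four hours? They sense LPS through TLR4 and respond to the cytokines around them. Could that change a marker she needs? CD201 worries me most. It is the endothelial protein C receptor, which the protease ADAM17 can cut from the surface. Inflammatory signals activate that protease and can also lower the receptor's expression. A living stem cell could therefore turn CD201 negative without moving.

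What about the other markers? Surface c-Kit can fall too, but it starts bright, so a generous gate should retain most cells. CD48 can rise with activation, though I expect that to matter more later.

Can she tell from the files she will already have? Largely, yes. If the cells left or died, the lineage-negative c-Kit⁺ CD48⁻ CD150⁺ count should drop by about the number missing. If they lost CD201, that count should roughly hold while its CD201-negative share grows. This broader gate is less pure, so it would not prove stem cell function.

I think most of the missing cells are probably still alive in the femur, with less surface CD201. I am fairly confident of that, but less sure that shedding is the mechanism. She should first recount per femur without requiring CD201, comparing its intensity between groups. Only a deficit that persists would justify examining blood, spleen and apoptosis.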